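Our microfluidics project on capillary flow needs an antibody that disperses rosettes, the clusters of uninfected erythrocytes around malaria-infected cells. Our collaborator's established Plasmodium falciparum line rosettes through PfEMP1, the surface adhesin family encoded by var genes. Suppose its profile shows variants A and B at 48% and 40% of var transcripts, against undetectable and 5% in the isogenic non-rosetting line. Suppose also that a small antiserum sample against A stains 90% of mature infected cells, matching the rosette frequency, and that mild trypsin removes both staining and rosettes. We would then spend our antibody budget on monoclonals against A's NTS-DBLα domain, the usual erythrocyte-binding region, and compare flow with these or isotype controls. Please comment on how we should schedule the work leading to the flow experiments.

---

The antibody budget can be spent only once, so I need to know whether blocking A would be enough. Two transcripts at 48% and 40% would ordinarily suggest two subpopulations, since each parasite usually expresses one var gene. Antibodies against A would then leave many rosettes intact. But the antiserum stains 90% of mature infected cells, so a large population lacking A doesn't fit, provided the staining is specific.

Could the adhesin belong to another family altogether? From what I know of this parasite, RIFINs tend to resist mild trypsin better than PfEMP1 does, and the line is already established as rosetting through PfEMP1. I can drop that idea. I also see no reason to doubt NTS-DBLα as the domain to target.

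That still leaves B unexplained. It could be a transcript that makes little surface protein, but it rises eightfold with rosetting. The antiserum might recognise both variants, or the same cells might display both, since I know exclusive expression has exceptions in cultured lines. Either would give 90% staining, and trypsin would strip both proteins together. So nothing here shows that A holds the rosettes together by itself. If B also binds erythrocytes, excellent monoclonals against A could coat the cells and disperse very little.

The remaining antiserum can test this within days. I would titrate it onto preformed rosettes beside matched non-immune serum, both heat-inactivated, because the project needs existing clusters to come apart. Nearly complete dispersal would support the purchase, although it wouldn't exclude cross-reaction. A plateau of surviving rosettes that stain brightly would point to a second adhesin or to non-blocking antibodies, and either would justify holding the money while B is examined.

That test only asks about A, though, and do I have grounds to put A first? If the cells display both proteins, selecting for either one's adhesion carries the other along, so A could be absent from the control line and stain every rosetting cell while binding nothing. B's 5% in the control doesn't acquit it, since a few expressing cells could rosette unnoticed. B could be the only adhesin. A negative result with a scarce antiserum would then leave us without a target, and months behind if we only started on B afterwards.

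So I would treat the antiserum result as an early hint and start both candidates together. We make the NTS-DBLα domains of A and B, compare their binding to uninfected erythrocytes, and raise a modest polyclonal against each. Both IgG preparations then go onto preformed rosettes across a range of concentrations, alongside IgG against an irrelevant variant. One extra construct and immunisation cost far less than a second monoclonal campaign.

Chip development can run throughout. The monoclonal budget waits until we have a domain that binds erythrocytes and whose antibodies break up rosettes, and it goes to that domain. We book the flow comparison with isotype controls once a dispersing clone is in hand.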